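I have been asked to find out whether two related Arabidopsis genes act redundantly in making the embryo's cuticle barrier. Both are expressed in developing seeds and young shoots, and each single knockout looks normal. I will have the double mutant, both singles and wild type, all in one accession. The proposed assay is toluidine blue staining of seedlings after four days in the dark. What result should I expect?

The hoped-for pattern is a blue double mutant beside three pale genotypes. But I would be reading the outcome of two successive phases and crediting it to the first. Whenever something is built and then has to withstand growth, failure at the end could belong to either phase.

These genes might share the work of sealing the embryo, or of keeping the shoot sealed as it lengthens. Both would give that pattern. Embryos with wild-type staining can become leaky seedlings, possibly because a weak cuticle copes poorly with sudden expansion. I cannot predict whether this double mutant will do so, and I could end up claiming redundancy at the wrong stage of life.

I need dissected embryos from all four genotypes, taken when they fill the seed but before they dry. I will tag flowers, set the harvest age with a wild-type series, and verify each genotype's stage. Going early would blur the comparison, since normal embryos only begin shutting out dye around mid torpedo, well after the cuticle looks unbroken. I will stain many uninjured embryos for one minute in 0.05% toluidine blue with 0.4% Tween 20 and rinse five times. Embryonic redundancy predicts excess staining in the double mutant at this stage, even if only about half its embryos show it.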